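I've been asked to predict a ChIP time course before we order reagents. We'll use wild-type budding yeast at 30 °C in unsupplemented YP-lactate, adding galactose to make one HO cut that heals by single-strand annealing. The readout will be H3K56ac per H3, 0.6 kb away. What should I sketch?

I'm tempted to draw a rise, but that equates being delivered with being present. Anything cleared promptly stays scarce, however much arrives. I remember a tagged protein that ferries RNA into plant peroxisomes yet hardly shows there, possibly because it is degraded or exported. If my acetyl mark is similarly short-lived, we'd mistake successful assembly for failure.

For this kind of break, the known result is a nearly level trace, apparently because sirtuins deacetylate the incoming H3 so rapidly. I'll sketch that, and order nicotinamide for a second culture, to be held at 25 mM from before reassembly onward. For that culture I'll draw a temporary bump, with no height specified. We'll sample tightly around the appearance of repair product, and use an uncut locus to check that the bump is local.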